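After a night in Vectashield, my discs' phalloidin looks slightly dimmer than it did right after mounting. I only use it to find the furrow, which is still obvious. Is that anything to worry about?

No, that's nothing to worry about. Phalloidin is bound noncovalently and often dims a little in mounting medium, and some far-red dyes also lose brightness in Vectashield. If the furrow is obvious, the stain is doing its job, so turn up the gain slightly if needed and carry on.

Keep the slides sealed, flat and dark at 4 °C, and try to image them within a few days, since the fading can continue. If a future batch has to wait longer, a 10 minute postfix in 4% formaldehyde after staining can help it hold. Should these slides ever get too faint, you can usually still find the furrow as an indentation in transmitted light, or from the band of basally displaced nuclei if you have DAPI.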